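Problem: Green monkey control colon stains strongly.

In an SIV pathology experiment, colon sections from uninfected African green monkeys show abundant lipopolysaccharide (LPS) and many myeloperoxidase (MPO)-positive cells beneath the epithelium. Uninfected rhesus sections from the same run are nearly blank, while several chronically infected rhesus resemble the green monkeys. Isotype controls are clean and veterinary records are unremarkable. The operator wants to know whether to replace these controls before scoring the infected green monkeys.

A quick verdict of pre-existing gut damage would probably discard healthy animals and rank the two species wrongly. This appearance can be normal in green monkeys with an intact barrier. Staining depends on what the tissue takes up and retains, and on which cells live there, as well as on leakage. Their phagocytes may hold and tolerate LPS, although that idea is untested.

Keep the controls and proceed as follows.

1. Give each species its own uninfected reference for every tissue. This matters most, since a rhesus cutoff can misclassify green monkeys however carefully you measure. Retain chronically infected rhesus as the positive control.
2. Photograph about 9–12 fields per animal at 200×. For LPS-core and MPO, compute 100 × positive area / tissue area and average the fields. Assess departures from the reference in light of the scatter among animals.
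3. Test epithelial continuity with claudin-3. Trace three or four stitched lengths at 100× and compute 100 × damaged length / total length.
4. Apply polyclonal anti-E. coli as a second microbial marker. It is usually sparse in green monkey colon even where LPS is plentiful.
5. Test for spread by staining axillary lymph node for LPS and E. coli. Expect almost none in green monkeys, whereas chronically infected rhesus nodes can be heavily loaded.
6. Confirm with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally in paired samples from the same animals.

Read strong, steady colonic staining as containment when the epithelium is continuous and the nodes are clear. Diagnose failure when staining exceeds the species' reference and is accompanied by breaks and nodal deposits. After infection, green monkey LPS should remain level, with MPO rising briefly around days four to six.

The evidence for this baseline is narrow, and diet, microbiota or staining batch may contribute. No dependable conversion factor between the species exists, so measure the normal range in your own colony.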